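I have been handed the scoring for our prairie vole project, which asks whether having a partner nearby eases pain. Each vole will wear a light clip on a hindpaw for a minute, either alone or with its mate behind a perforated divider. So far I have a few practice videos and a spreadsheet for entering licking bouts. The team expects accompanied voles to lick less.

Suppose they do lick less. I could get that result from comfort or from a stronger reaction, because an animal busy shaking its paw probably has less chance to lick it. With this spreadsheet, I might report worse pain as social relief.

I will therefore fix three main outcomes now: shaking seconds during the pinch, licking during the pinch, and licking after release. I need footage of an unstimulated baseline, the clip minute, and about five further minutes. Marking each episode's start and end will give me durations and bout counts.

If accompanied voles shake more and go on licking after the solitary ones have settled, I will call their response heightened. To call it reduced, I need a decline with normal movement and no switch to shaking, jumping or escape attempts.

The evidence for this reversal is thin and comes from mice, so I should check how voles behave. I will pilot their recovery time, plot shaking against licking for each animal, and look at the timelines for shaking where licking drops out.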